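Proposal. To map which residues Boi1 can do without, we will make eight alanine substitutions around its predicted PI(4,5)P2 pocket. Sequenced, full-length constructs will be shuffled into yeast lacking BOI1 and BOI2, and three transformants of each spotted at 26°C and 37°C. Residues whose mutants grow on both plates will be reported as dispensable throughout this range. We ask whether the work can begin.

Review. The design assumes that passing the strongest challenge implies passing all weaker ones. This breaks down when the challenge also triggers a change that offsets the defect. Here heat increases the lipid that the pocket is thought to bind, and, possibly for that reason, some Boi1 mutants that fail at 35°C grow fairly well at 37°C. Your map could therefore label important residues as dispensable.

Please revise before starting. Spot all eight mutants beside wild type at 26, 30, 35 and 37°C, confirm the incubators' true temperatures, and repeat any recovery on the hottest plate. Report the four results individually. Any mutant tested only at the endpoints must be listed with its temperature sensitivity unresolved.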